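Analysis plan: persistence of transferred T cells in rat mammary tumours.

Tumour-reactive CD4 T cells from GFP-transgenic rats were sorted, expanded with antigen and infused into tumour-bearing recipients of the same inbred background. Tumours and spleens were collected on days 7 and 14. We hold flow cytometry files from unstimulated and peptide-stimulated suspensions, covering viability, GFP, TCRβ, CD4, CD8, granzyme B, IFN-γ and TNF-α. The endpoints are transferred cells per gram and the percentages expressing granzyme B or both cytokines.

All endpoints will use live, single GFP-positive cells, whatever their CD4 staining. We will then report CD4-positive and CD4-negative subsets, taking their proportions from unstimulated tubes and confirming that the latter are TCRβ-positive and CD8-negative.

In mouse tumours, many activated donors can lack CD4 within a week, and these are more cytotoxic and co-produce cytokines less often. Requiring CD4 could therefore depress our counts and granzyme frequencies while inflating cytokine co-production. Whether rats behave likewise is uncertain, so we will tabulate the negative fraction by tissue and day.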